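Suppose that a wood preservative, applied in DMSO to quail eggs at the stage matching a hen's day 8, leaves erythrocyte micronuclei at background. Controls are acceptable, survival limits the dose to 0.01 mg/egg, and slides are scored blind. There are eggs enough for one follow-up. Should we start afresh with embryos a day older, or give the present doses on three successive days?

Begin with what fixed the top dose: the death of the test organism. Whenever an effect must be read in survivors, lethality can end the dose series before that effect becomes measurable. Here the embryos tolerate very little, even allowing for their small eggs, so a genotoxic preservative could be wrongly cleared.

Logic alone cannot choose the schedule, but experience with hen's eggs offers a lead. There, a day-8 negative is doubtful if strong toxicity occurs below 1 mg/egg. A single day-9 dose can be two to ten times larger, for unknown reasons, and reveals benzo[a]pyrene, which day 8 misses. Three daily doses offer no demonstrated gain in detection.

Take the first option, treating its benefit in quail as unproven. Repeat range-finding with one application at the stage matching a hen's day 9, going beyond 0.1 mg/egg if solubility permits. This should show whether tolerance rises. If it does, test at least three doses up to the highest that leaves 40% viable, include both controls, and sample at the equivalent of day 11. If it does not, report the negative as inconclusive.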